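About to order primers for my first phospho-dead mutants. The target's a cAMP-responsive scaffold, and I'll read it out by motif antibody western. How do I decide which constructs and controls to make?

Make a single alanine mutant for each plausible site, plus one combined mutant, all in the same tagged backbone as wild type.

1. Shortlist serines and threonines with basic residues just upstream, typically at minus three and minus two for PKA. Include partial matches to your antibody's motif, since even Akt-substrate antibodies can detect PKA sites lacking the minus five arginine. Rank them by conservation, accessibility and PhosphoSitePlus evidence, and check the isoform numbering.
2. With up to about four candidates, make all the singles. With more, mutate clusters first or have the combined mutant synthesised. If several sites respond, expect singles to keep the band, possibly weakened, so that alone doesn't rule a site out.
3. Check for adjacent serines or threonines that could be the real acceptor. Leave the arginines alone, and postpone phosphomimetics, which motif antibodies generally won't recognise.
4. Run empty vector, wild type and mutants with and without stimulation, such as 10 µM forskolin plus 100 µM IBMX for 15 minutes. Add a phosphatase-treated wild type sample and a PKA inhibitor control.
5. Immunoprecipitate through the tag, since the antibody sees many proteins in lysate. Normalise phospho signal to tag, compare each mutant's rise over basal with wild type's, and check phospho-CREB in the inputs to confirm stimulation.

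Sequence each whole plasmid before use. If the combined mutant keeps its signal, suspect a missed site or a comigrating partner. A denaturing IP separates those possibilities, and mass spectrometry can find the site.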